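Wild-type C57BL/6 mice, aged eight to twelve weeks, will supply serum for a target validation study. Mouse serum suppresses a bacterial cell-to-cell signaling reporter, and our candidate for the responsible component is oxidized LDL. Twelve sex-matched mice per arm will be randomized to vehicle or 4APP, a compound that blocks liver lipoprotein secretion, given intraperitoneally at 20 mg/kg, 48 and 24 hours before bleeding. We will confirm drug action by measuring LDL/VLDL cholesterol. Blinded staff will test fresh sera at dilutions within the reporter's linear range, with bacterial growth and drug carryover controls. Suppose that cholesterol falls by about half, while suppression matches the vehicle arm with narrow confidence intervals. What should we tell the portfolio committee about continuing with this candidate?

An unchanged result could come from a saturated reporter, where half the inhibitor still gives full suppression. Testing dilutions within the linear range deals with that, and narrow confidence intervals from twelve mice per arm make a large missed effect unlikely. Residual 4APP or impaired bacterial growth could also mimic continued suppression, but both have controls. I would believe that the activity really didn't change.

For that to count against oxidized LDL, however, oxidized LDL must have fallen, and what was measured is LDL/VLDL cholesterol. Oxidized particles are a small fraction of that pool, and their level depends on oxidant production and clearance as well as on the supply of LDL. If oxidants are limiting, halving an abundant substrate may barely alter the product. For illustration, a pool of 100 units containing one oxidized unit could drop to 50 and still contain that one. The cholesterol assay would report success while the candidate remained untouched. Blocking secretion also loads the liver with lipid, and any resulting oxidative stress could raise the oxidized share.

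I can therefore see two explanations for the same data. Either oxidized LDL fell and isn't the main suppressor, or it didn't fall and was never tested. Randomization, blinding and precision can't separate these. I am unsure which is true, but quite sure that cholesterol alone can't settle it, so there is a real risk of discarding a correct candidate.

I would tell the committee that the result is inconclusive for oxidized LDL, and to keep the candidate pending one direct measurement of it in the same sera. That means reserving aliquots protected from further oxidation and using an assay validated for mouse oxidized LDL, reported per volume of serum. If it fell substantially while suppression held, they should drop it as the main responsible component. If it stayed level, 4APP failed to test the hypothesis, and this study gives no grounds for ending the program.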